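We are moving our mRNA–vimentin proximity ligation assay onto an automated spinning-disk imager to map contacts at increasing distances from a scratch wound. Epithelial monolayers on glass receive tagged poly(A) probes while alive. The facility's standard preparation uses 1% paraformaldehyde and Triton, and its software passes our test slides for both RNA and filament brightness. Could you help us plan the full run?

Each spot your imager counts arises when antibodies on a probe tag and on vimentin sit close enough to support ligation and amplification. Paraformaldehyde can lower that yield, even in cytoskeletal buffer, without dimming either ordinary stain. Your software could therefore approve slides that underreport contacts.

Since the probes find their RNA in living cells, build the preparation around vimentin. After 15 minutes of recovery in growth medium, immerse the glass in methanol for 10 minutes and acetone for 2 minutes, both at −20 °C, then wash three times in PBS. Spot counts should rise with no noticeable sacrifice of RNA signal.

Support for this comes from few conditions, so first image about 30 cells per fixative at matched distances from the wound, and repeat. Score whole-cell stacks as spots per unit probe volume. Give each fixative an untagged-probe slide and a slide pretreated with 6 mM acrylamide for 4 hours to disrupt vimentin. Both should be nearly blank. Run the full map with the preparation that yields the most specific spots while keeping probe volume and filament structure.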